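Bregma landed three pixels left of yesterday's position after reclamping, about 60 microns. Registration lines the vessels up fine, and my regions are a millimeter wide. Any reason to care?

No, that's a normal shift after reclamping. Sixty microns is only 6% of a region's width even before correction, and light scattering already blurs widefield signals over a greater distance. With the vessels lined up after registration, you can carry on.

Just extract your traces from the registered data using the same masks each day. Mark bregma once on a reference image for each mouse and register every session directly to that image, since clicking it afresh can add more error than the shift you're describing. A rigid transform is all you need.

If your masks run right to the edge of the field or the cement, trim them by a few pixels so that every session covers the same tissue. It also helps to keep the reference image open at the rig and match the focus on the same surface vessel, because registration can't undo a focus change.

I'd only look again if vessels lined up in the center but not at the edges, which suggests tilt or a change in magnification, or if the image began jumping within a session, which suggests a loose clamp or headplate.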